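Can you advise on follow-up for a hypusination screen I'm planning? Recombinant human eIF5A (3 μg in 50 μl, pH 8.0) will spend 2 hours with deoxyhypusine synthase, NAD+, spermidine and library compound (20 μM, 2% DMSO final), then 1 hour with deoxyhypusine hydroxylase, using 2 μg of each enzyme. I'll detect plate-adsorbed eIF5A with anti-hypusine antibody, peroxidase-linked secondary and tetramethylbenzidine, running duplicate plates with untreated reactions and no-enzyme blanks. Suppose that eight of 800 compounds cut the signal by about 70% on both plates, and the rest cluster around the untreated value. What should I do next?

The amounts set the limits of this screen. Three micrograms of eIF5A is roughly 180 pmol, or 3.5 μM, while each enzyme is roughly 1 μM in subunits. Compound at 20 μM exceeds either enzyme about twentyfold, so there is enough to inhibit. However, each enzyme needs only a few turnovers in one or two hours, so untreated reactions may finish early. That would conceal weak inhibitors and understate potency, but it would not create a 70% fall in signal.

The well receives about 7 μg of protein and probably binds only a few tenths of a microgram. Adsorption is therefore saturated, but the protein mixture is the same in every reaction, so the captured sample should still reflect the fraction modified. A compound could interfere with adsorption or detection, although washing removes free compound before the antibodies and peroxidase arrive. Removing 70% of the signal would require something like strong detergent behaviour or protein aggregation. That is plausible for an occasional library member, but unlikely to explain all eight.

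A 1% hit rate, reproduced on both plates against a clustered background, supports taking the eight forward as candidate hypusination inhibitors. They should be retested from fresh, identity-checked material in dose series, with less enzyme or shorter incubations to keep conversion in the linear range, using GC7 as a synthase inhibitor control. Adding each compound to a completed reaction just before coating will reveal readout interference. Survivors should be tested against each enzyme separately, using preformed deoxyhypusinated eIF5A for the hydroxylase and checking for iron chelation. Mass spectrometry can then confirm the blocked step by distinguishing unmodified, deoxyhypusinated and hypusinated protein, before the best compounds move into cells.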